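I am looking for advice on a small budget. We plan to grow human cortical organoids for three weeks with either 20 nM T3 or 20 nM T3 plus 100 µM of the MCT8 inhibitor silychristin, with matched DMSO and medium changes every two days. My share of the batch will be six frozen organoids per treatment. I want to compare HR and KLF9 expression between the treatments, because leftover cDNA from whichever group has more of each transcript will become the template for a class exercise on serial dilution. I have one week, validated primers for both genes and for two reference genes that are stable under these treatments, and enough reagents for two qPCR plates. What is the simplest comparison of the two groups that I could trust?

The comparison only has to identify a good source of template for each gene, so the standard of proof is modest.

Does the choice depend on how silychristin acts, or on which way it moves these genes? It does not, because cDNA serves equally well as template whatever made the transcript abundant. Only the measurement has to be fair. Solvent and feeding are matched, and equal RNA input with two stable references handles differences in organoid size.

Ordinary relative qPCR is therefore enough. Extract each organoid separately, treat with DNase, and reverse transcribe equal amounts of RNA in one batch. Run HR and one reference on the first plate, and KLF9 and the other on the second. Each needs 12 samples × 2 genes × 2 replicates = 48 wells, leaving room for no-template and no-reverse-transcriptase controls.

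Average the duplicates and subtract each organoid's mean reference Cq from its target Cq. For each gene, compare the six values per treatment with a Welch confidence interval, and pool cDNA from the group with the lower mean. If the groups are indistinguishable, either will serve. Confidence is high that this will identify suitable template within the week and the two plates.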